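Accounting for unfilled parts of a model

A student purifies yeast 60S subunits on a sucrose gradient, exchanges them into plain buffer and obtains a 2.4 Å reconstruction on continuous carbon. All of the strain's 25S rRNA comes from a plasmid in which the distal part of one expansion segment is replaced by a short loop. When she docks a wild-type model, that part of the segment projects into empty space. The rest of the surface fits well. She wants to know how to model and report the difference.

Absent density should first be checked against what the molecule contains. Here the empty region corresponds to nucleotides that the strain does not encode, so the straightforward reading is correct: the map shows a shortened expansion segment.

More caution is needed when RNA is present in the sample but invisible in the map. Isolated subunits deprived of sucrose can become disordered at their surface despite an excellent core. Such a case calls for another preparation, holding about 12% sucrose through concentration and about 1.2% at freezing, before any biological conclusion is drawn. No buffer, however, can restore nucleotides that were never transcribed, and the remainder of this particle's surface is accounted for. The student can proceed with her existing data.

She should first align the plasmid's rRNA gene with the reference and mark the boundaries of the replacement. A table relating the two numbering schemes will prevent confusion later.

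Next, she should delete the corresponding residues from the docked model and follow the remaining helix outward from the core. Viewing the map both at its local resolution and filtered to about 6 Å helps to establish where the helix ends, since strong sharpening can fragment peripheral density.

She can then build the replacement loop as far as the density supports it. Any loop residues that cannot be placed should be recorded as unmodelled, which distinguishes them from the deleted residues. Refinement with base-pairing and geometry restraints follows, along with the ordinary checks of clashes and local fit.

Finally, she should deposit the model with the strain's actual sequence and show it overlaid on the wild-type structure. The report can state that the segment is truncated as designed. Whether the truncation affects translation is a separate question for functional assays.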